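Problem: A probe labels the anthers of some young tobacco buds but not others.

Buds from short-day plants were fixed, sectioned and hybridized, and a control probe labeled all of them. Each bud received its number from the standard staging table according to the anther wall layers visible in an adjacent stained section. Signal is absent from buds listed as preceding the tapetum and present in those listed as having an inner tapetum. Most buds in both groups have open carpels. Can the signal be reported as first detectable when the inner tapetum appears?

Check: Find out which organ supplied the stage. Labels become unreliable when someone looks at the carpels and reads the condition of the anthers from the same row of the table. Tobacco carpels close slowly, and under short days they stay unfused for roughly two days after the inner tapetum appears. A bud classed as lacking a tapetum because its carpels are open may therefore already have one.

Here, every label came from the anther wall itself, in a section next to the one that was probed. Nothing about the anther was inferred from the carpels, so that error cannot have entered. Open carpels in both groups are expected and give no reason to change the labels.

Action: Keep the assignments and compare the groups as usual. Report that the signal is first detectable in anthers with an inner tapetum, state the anatomical criterion, and show the stained and hybridized sections side by side. This conclusion needs no further growth measurements or estimates of bud age.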